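# A transporter inhibitor can gain potency with substrate while KM looks unchanged

When you characterize a transporter inhibitor and see Vmax fall with no change in KM, you usually call it noncompetitive and expect the same IC50 at every substrate concentration. Noribogaine breaks that expectation at the human serotonin transporter in HEK293 cells. It lowers Vmax with no detectable change in KM, yet its uptake IC50 falls about threefold between 0.1 and 10 µM serotonin when the higher concentration is also present during a 10-minute preincubation with the inhibitor. Whether this holds for other apparently noncompetitive inhibitors, for other transporters or in neurons isn't established.

Noribogaine blocks transport current faster as its concentration rises, without leveling off, which supports binding to the inward-facing state. The likely reason for the shift is that substrate populates this state and noribogaine prefers it while also binding the outward-facing state, giving an uncompetitive component whose KM drop is lost in noise. Preincubation could instead cause the shift by changing intracellular substrate or ions.

Whichever cause applies, measure IC50 at substrate far below and well above KM, alongside your saturation curves. For a KM near 2 µM, use 0.1 and 10 µM. These extra curves reveal a shift for noribogaine that saturation curves without serotonin preincubation miss. The usual reading still holds when KM clearly moves. Both methods identify cocaine as competitive, and both identify ECSI#6 as uncompetitive, because it lowers KM and Vmax and gains potency as serotonin rises.

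Run each inhibition curve with and without substrate preincubation, keeping inhibitor exposure time constant, and match preincubation in the saturation assay. Then fit the competitive and uncompetitive inhibition constants, Kic and Kiu, and compare the predicted KM with your measured confidence interval to see whether you could have detected the drop.

Do not substitute radioligand displacement for uptake. In membranes in 120 mM sodium, serotonin competes with noribogaine, so expect 10 µM serotonin to raise its IC50 about fourfold.

Let the uptake curves decide the label. If IC50 falls at high substrate both with and without preincubation, report an uncompetitive component. If it falls only after preincubation, report dependence on prior exposure. If it stays constant in both, with tight intervals, keep the noncompetitive label for that substrate range.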